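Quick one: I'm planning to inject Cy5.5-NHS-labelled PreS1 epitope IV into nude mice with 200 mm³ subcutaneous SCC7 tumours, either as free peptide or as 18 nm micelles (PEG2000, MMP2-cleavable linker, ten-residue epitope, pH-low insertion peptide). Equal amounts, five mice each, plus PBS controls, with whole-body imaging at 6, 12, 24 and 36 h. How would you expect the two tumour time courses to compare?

I'd start with clearance. A ten-residue peptide, even carrying Cy5.5, is only about 2 kDa, so it should be filtered and degraded quickly, and it has no particular reason to stay in SCC7 tissue. An 18 nm PEGylated micelle is above the renal cutoff and has longer to enter through leaky tumour vessels. There, MMP2 should remove the PEG, and acidity should drive the insertion peptide into cell membranes, anchoring the epitope.

I do wonder whether the dye could alter assembly or cleavage, since Cy5.5 is bulky. To overturn the comparison, though, it would have to largely abolish both prolonged circulation and tumour retention. It adds roughly 1 kDa to a construct of roughly 8 kDa whose assembly depends mainly on PEG and the long hydrophobic insertion peptide. I'd expect a modest shift in size or cleavage rate, too small to change the ranking.

I also wonder how much signal will come from micelles still in the blood. That could inflate the 6 h reading, but it should matter much less by 24 to 36 h, and a region on the opposite flank will show its approximate size.

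So I'd expect the free peptide to give a weak tumour signal that is highest at 6 h, having probably peaked before the first image, and fades towards the PBS background by 12 to 24 h. The micelles should give a stronger signal that builds to a broad peak at roughly 12 to 24 h and remains clearly visible at 36 h, with the greatest relative advantage at the later times. That would show better delivery and retention by the whole construct, without separating the contributions of size, cleavage and insertion.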